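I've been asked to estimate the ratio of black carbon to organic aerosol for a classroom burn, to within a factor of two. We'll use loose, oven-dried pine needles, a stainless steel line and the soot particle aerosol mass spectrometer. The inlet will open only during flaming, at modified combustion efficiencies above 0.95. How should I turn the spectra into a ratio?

The laser puts a lot of energy into a mixture, and a probe like that can manufacture what it's supposed to count. For that to dominate, the manufactured material has to swamp the real thing. It can in smoldering smoke, where organics probably char and a full cluster sum runs about tenfold high. That's the reason for stopping at C₄⁺ with such smoke.

My inlet, though, will see only flaming emissions. There, C₅⁺ and larger clusters are at most about a third of the signal, and the full sum agrees reasonably with thermal-optical measurements. Even if all of that third were spurious, I'd be within my tolerance.

I'll sum the clusters as usual, apply the matching calibration, and divide by organic aerosol from the same laser-on periods.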